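A receptor that displays poorly on yeast is easily dismissed as unable to fold there. The fault may lie partly in a few hydrophobic residues retained from beside the membrane, which probably make it aggregate inside the cell. Removing them can improve display considerably.

Truncation mapping sets a similar trap. Several cuts into a protein region can each abolish function, while deleting the whole region restores some, possibly because the stump interferes. Both cases show a capable protein held back by sequence left attached.

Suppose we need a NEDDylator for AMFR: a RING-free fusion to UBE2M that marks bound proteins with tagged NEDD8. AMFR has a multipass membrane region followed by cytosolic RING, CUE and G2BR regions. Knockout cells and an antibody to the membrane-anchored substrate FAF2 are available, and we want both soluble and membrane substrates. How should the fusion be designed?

Choosing boundaries means deciding what to leave attached, and extra sequence can cost activity as well as supply it. The membrane region, tempting to keep for localization, occupies the position of the hydrophobic stretch or the stump. In AMFR, deleting only the RING yields an expressed but nearly inactive fusion, for reasons still unproven. Used alone, it would make genuine substrates appear not to bind. Short cytosolic fusions label FAF2 without any anchor of their own.

Build CUE alone, CUE through G2BR and the simple RING deletion in parallel. Express each with tagged NEDD8 in the knockout cells, using unfused AMFR as a baseline. On yeast, surface abundance helps identify the better construct, but here the choice must rest on transfer. Keep only fusions that both increase total NEDD8 conjugates and modify FAF2.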